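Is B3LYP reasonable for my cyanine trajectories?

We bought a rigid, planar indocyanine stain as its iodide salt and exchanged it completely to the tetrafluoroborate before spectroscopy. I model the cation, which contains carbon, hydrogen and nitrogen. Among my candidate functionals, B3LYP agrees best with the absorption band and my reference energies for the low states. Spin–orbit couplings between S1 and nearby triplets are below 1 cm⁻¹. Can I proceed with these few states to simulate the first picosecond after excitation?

Couplings this small arise when both states are ππ* excitations of a flat framework of light atoms. Spin–orbit coupling favors a change between perpendicular p orbitals on one atom, especially a heavy one, and your states offer no such change.

You would need to look further if iodine were bonded to the conjugated framework. Its high-lying lone-pair charge-transfer states would then be the strong coupling partners, and B3LYP can place those over 1 eV too low despite a good spectrum. Your iodine was only a counterion, and you removed it. Neither your sample nor your model has iodine lone pairs or C–I antibonding orbitals.

So yes, go ahead with the functional your benchmark favors. Retain the singlets your pulse can reach and the neighboring triplets, plus a root or two as a buffer. Confirm the ordering at the relaxed S1 geometry, sample starting geometries and velocities, and check energy conservation in a short pilot run. Report any offset from the measured band, since TDDFT commonly overestimates cyanine excitation energies. Expect essentially no triplet within your time window.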